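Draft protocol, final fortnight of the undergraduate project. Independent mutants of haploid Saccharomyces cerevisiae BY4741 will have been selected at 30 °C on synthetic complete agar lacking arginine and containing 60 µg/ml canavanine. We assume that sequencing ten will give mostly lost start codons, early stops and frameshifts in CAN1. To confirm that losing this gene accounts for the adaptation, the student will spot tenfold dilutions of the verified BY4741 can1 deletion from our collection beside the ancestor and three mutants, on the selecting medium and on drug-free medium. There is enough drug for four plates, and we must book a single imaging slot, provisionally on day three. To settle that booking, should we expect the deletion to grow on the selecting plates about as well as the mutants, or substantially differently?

Canavanine enters yeast mainly through the arginine permease Can1. Lost start codons, early stops and frameshifts should generally abolish that transport, as a deletion does. A substantial difference would therefore need either an additional advantage in the mutants or a handicap in the deletion.

Selection could have favoured additional mutations, but loss of CAN1 alone ordinarily gives strong resistance at 60 µg/ml, leaving little for a second change to improve. The deletion presumably carries a marker cassette, which could affect neighbouring genes, but the usual kanMX marker changes no nutritional requirement, and nothing stated suggests a growth cost. The drug-free plates would reveal one.

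The medium also deserves a look. Omitting arginine prevents competition with the drug, but it also obliges cells to make their own. BY4741 can do so, with or without CAN1. Its required histidine, leucine, methionine and uracil are supplied and have other transporters, so losing Can1 should not starve it. Ammonium, the usual nitrogen source, also represses the general amino acid permease, limiting an alternative entry route for canavanine. Any residual uptake would affect the deletion and the mutants alike.

Previous exposure to the drug should give the mutants no lasting head start, since their resistance comes from lacking the transporter. The established deletion likewise has no leftover Can1 protein to dilute out. Three days at 30 °C is normally enough for resistant cells to form clear spots on synthetic medium, with separate colonies at the higher dilutions.

The deletion should therefore grow about as well as the three mutants on the selecting plates, with the ancestor showing little or no growth and all five growing without drug. Confidence is high, and the day three booking should stand.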